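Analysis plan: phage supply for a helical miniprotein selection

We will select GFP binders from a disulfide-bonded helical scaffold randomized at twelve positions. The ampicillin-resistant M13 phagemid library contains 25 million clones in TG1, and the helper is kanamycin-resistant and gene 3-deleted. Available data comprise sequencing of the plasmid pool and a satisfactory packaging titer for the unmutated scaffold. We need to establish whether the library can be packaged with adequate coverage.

The deciding measurement will be the library's own yield, because superinfection titers can fall several logs below the parent's. We will superinfect parent, library and 1:1 mixed cultures. Good library yield will justify retaining superinfection. A mixed yield far below half the parent's will indicate suppression, without proving the suspected spread of harmful variants through F pili.

If library yield is poor, plasmid purified from helper-free TG1 will be electroporated into F-negative DH5alpha previously transformed with helper DNA. Recovered cells will grow overnight in non-baffled flasks at 32°C under ampicillin (50 µg/mL) and kanamycin (70 µg/mL).

We will require 75 million transformants, corresponding to about 95% retention at equal abundance. Supernatant titered on TG1 should contain 10^10 to 10^11 ampicillin-resistant units per mL, with over 1,000-fold fewer kanamycin-resistant units. Copies per clone will equal titer × volume / 25 million. Sequencing will assess diversity lost during packaging, while folding and display will need separate checks.

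Every selection output will be recovered in TG1 and returned as purified plasmid to the helper-carrying producers.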